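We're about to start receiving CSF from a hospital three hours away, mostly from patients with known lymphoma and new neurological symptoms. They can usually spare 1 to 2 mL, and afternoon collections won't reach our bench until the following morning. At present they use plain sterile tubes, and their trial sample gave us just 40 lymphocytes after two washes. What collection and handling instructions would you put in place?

I'd have them collect the flow aliquot straight into a stabiliser, such as a TransFix CSF tube, and cut your processing to one wash. CSF cells deteriorate within hours in plain tubes and every spin loses more, although 40 lymphocytes could also reflect a normal, nearly acellular sample.

Supply the tubes with these instructions:

- Put 2 mL into the tube at the bedside where possible, following the manufacturer's fill range, and invert gently. Use a later fraction to reduce blood contamination.
- Collect before steroids if clinically safe, and before giving intrathecal treatment.
- Keep separate, unstabilised CSF for an immediate local cell count, cytospin and microbiology.
- Store and ship at 2 to 8°C without freezing, and phone ahead, especially before weekends.
- Include collection time, volume, red and white cell counts, previous phenotype and treatment, particularly anything targeting CD19 or CD20. Send a paired EDTA blood too.

At your end, I'd do the following:

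- Process on arrival, spinning at about 300 to 500 g for 5 to 10 minutes with a low brake. Pipette off the supernatant, leaving about 100 µL.
- Stain in one tube, wash once and acquire everything, after running a clean blank to exclude carryover.
- For B-cell disease, use CD45, CD19, CD20, kappa, lambda, CD5, CD10 and CD3, adapted to the known lymphoma. Bloody samples need a prewash for light chains, and any clone also present in blood could be contamination.

If you can't get stabiliser, collect into about 2 mL of RPMI with 5 to 10% FBS, keep it cold and aim to run it within 18 hours. For urgent cases, a morning puncture and same-day courier is best.

Before going live, hold low numbers of spiked cells overnight and check recovery and staining, because stabiliser alters scatter, dims some antigens and makes viability dyes unreliable. Report event counts and call very sparse samples insufficient. A negative doesn't exclude CNS disease, so ask for a larger repeat sample if suspicion persists.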